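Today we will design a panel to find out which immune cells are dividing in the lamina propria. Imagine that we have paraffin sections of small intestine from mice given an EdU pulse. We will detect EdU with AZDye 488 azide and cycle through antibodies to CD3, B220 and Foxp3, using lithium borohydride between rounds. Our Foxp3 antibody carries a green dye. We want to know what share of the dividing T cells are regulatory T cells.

Most of you would click EdU first, bleach, and stain for Foxp3 as though the slide were blank. That habit serves you well with Cy3 or phycoerythrin on an antibody. But in paraffin sections of mouse gut, the AZDye 488 on EdU is still bright after you have bleached it twice.

Now think about where Foxp3 sits. It is in the nucleus, just like EdU. An ordinary dividing T cell will show you a green nucleus in the Foxp3 round, and you may call it regulatory. How often you do so depends on how strong the real Foxp3 stain is beside the leftover light, and on your exposure and cutoff.

Normally I would tell you to give green to EdU for the rest of the experiment. Our Foxp3 antibody needs that channel, so it has to get there first. We image Foxp3, apply 1 mg/mL lithium borohydride for fifteen minutes, and make sure those nuclei have gone dark. Borohydride does not prevent the click, so we detect EdU next, and we run CD3 and B220 in other colors.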